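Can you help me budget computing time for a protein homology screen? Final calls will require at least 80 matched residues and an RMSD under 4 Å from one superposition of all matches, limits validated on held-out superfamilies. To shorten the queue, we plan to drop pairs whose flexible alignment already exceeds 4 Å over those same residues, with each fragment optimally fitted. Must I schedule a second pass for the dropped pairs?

One would normally question the cutoffs, but yours have independent validation. More interesting is that your early filter grades structures after their parts have moved separately. That flatters false matches, because unrelated proteins share short fragments, and it weakens a classifier that accepts pairs on bent RMSD.

Your decoys will be flattered too, but to do harm that must change a final call. Fitting fragments separately can never give a higher RMSD than fitting the same residues together. Anything above 4 Å when bent is therefore above 4 Å when rigid, and any decoy that slips through still faces your rigid criterion.

No second pass is needed. Drop those pairs as planned, and budget only for the alignments and the final scoring of the survivors.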